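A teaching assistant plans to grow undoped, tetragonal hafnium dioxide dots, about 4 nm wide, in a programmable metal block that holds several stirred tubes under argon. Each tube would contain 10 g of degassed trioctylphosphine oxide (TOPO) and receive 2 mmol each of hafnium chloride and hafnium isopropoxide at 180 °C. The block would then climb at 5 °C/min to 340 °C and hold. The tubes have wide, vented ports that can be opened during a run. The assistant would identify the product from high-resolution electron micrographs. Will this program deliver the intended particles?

**1. What should change?**

The powder should go in later. In TOPO, these precursors give monoclinic rods on that ramp, but roughly 4 nm dots when added at 340 °C. The block would reproduce the schedule that makes rods. Premix the solids in a glovebox, bring the solvent itself to 340 °C, and tip them in with vigorous stirring against flowing argon. Use a hood and shield, because flammable, corrosive vapors can escape quickly. Try two hours while taking aliquots, cool to about 80 °C, wash with acetone and centrifuge.

**2. How should the product be identified?**

Use powder X-ray diffraction, which indicates that such dots are tetragonal, though it cannot easily exclude cubic. High-resolution imaging can turn them monoclinic, so reserve microscopy for shape, at low dose.

**3. Why does the timing matter, and would a different explanation change what I do?**

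The cause is unsettled. Hot addition might bypass cooler nucleation that favors rods, or it might drive off volatile ingredients. The procedure works in either case, so add the powder at 340 °C.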